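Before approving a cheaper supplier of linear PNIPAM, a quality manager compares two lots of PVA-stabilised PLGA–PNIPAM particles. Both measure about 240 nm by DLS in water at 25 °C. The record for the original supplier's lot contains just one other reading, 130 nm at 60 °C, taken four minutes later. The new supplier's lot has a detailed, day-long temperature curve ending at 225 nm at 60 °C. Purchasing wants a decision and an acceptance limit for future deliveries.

**1. What must happen before any decision?**

Put both lots through the same fast jump from 25 to 60 °C, at about 10 °C/min or above and at equal concentration. Take five readings beforehand and five after about 30 seconds hot. Run three to five cycles, confirming that the cold distribution returns, and compare 100 × (1 − hot diameter/cold diameter).

**2. Why can the existing records not decide it?**

The supplier and the heating rate changed together. Uncrosslinked PNIPAM gives smaller particles the faster it passes through its transition, and time spent hot in water does not remove that history. A single lot could lose half its diameter in a jump and very little over a day, so the cheaper polymer may be perfectly adequate.

**3. How should the acceptance limit be written?**

Derive it from repeated jumps on acceptable lots, because rate sensitivity may differ between formulations. Specify the achieved rate, concentration, weighting, medium and time since heating. Check transition temperature with a separate stepped ramp. For any PBS test, require prompt readings and a water control, since hours of aggregation could fail a good lot.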